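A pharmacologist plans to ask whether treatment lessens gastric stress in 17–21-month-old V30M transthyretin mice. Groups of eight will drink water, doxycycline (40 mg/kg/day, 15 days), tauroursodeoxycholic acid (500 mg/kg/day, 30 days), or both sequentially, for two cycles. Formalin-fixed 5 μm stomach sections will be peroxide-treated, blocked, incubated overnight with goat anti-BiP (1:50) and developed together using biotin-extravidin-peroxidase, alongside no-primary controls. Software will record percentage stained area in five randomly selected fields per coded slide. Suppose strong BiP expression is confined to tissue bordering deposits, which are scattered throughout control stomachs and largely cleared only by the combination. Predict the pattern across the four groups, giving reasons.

Let's picture a stomach cell beside a transthyretin deposit. It faces continuing stress and keeps its endoplasmic reticulum chaperone BiP high, while a cell farther away does not. Each deposit therefore has a rim of strong staining, and percentage area mostly tells us how much tissue lies within those rims. Doxycycline can disrupt fibrils and tauroursodeoxycholic acid can reduce prefibrillar material, but here neither alone clears the deposits, so our cell keeps its stimulus. With the combination, that stimulus largely disappears.

Could the cell still look stressed after clearance? BiP is fairly long-lived, turning over in roughly days, but two sequential cycles take about three months. Unless clearance happened only at the very end, we have ample time for it to fall. Conversely, the minutes between dissection and fixation are too short to build or erase a strong BiP signal.

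We should also ask whether five fields of semiquantitative staining could mislead us. Peroxidase signal is not proportional to protein concentration, and fields can miss patchy lesions. Here, though, deposits are scattered throughout control stomachs, so random fields should encounter them, and we are comparing many strongly stained rims with very few. Sections are developed together, so staining variation has no reason to follow treatment, while peroxide treatment and the no-primary controls address endogenous peroxidase and reveal any biotin background. These limitations could hide a small single-drug effect, but are unlikely to create or conceal the large contrast.

We therefore predict high BiP-positive area with water, similar or modestly lower values with either drug alone, and a marked reduction only with the combination. That supports less deposit-associated gastric stress after combined treatment. We would report it as reduced stained area, without converting it into a fold change in BiP protein.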